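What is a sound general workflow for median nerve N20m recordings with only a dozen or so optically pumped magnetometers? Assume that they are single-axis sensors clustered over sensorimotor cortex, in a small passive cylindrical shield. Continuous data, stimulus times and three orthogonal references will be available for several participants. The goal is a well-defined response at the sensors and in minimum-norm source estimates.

Provisionally include first-order homogeneous field correction (HFC), and evaluate it by signal-to-noise ratio (SNR). HFC removes any pattern resembling a uniform field, whatever its origin. In this arrangement it takes away about half of the sensor N20m, so a glance at the averages suggests harm. Nevertheless, SNR generally goes up at sensors and sources, even when the references have already been regressed out.

1. Apply notch filters at the mains frequencies and a band-pass filter, for which 3–150 Hz is suitable.
2. Exclude bad channels, then regress out the three references.
3. Apply first-order HFC, which costs three spatial dimensions. Be cautious about second order, which costs eight and whose effect here isn't established.
4. Epoch and average. Using 300 trials works.
5. Compute the minimum-norm estimates, whose amplitudes HFC lowers only a little.
6. Produce a second version without HFC, from the same channels and trials and with the same inverse method.
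7. At every sensor and source region, calculate SNR = |peak mean − baseline mean| / baseline standard deviation. You can use 3 ms around the peak and a baseline of −0.2 to −0.1 s.
8. For each participant, compare the versions on maximum sensor SNR, maximum source SNR and the positions of those maxima.

As a rough expectation, the best source SNR without HFC will be about a third of that with it. The gap at the sensors may be smaller. Leaving HFC out also pushes the best site backwards from the expected central areas. Because noise helps determine that site, it is no measure of localisation accuracy. It also differs between people even after correction, so look at the whole group.

When SNR generally increases and peaks at anatomically plausible sites, keep HFC despite the halved amplitude. When the comparison is mixed, report both versions. In any other case, omit it.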